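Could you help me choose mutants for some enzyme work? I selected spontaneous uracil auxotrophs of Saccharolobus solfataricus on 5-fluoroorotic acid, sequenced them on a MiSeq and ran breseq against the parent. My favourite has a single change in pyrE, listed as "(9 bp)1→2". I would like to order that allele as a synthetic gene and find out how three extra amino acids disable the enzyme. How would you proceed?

Hold the order, because pyrE is probably interrupted by a whole insertion sequence. These elements are active in your organism, and many copy their target site on landing. Short reads cannot span them, and breseq may print only the copied target, naming no element.

First amplify the locus from mutant and parent with unique flanking primers, allowing extension for several kilobases. Nine extra bases will barely move the band, whereas an element typically adds 0.5–2 kb. If the product grows, Sanger-sequence both ends to identify the insert. Order your construct only if the two copies prove adjacent.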